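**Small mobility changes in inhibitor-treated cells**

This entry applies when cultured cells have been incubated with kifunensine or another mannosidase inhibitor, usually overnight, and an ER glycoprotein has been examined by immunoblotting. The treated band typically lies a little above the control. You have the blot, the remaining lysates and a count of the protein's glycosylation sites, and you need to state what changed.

Most people first multiply the likely number of retained mannoses by 162 Da and accept a match as the answer. That calculation cannot identify the cause. Five glycans with one to four extra mannoses each gain 0.8–3.2 kDa, which overlaps the roughly 2–4 kDa of an uncleaved signal sequence.

EDEM1 illustrates the risk, because its shift after prolonged kifunensine can outlast N-glycan removal. Its signal sequence is cleaved slowly, and a further delay is plausible but unproven. This behavior may not extend beyond overexpressed protein and long, high-dose treatment.

1. **Look up your protein's signal processing.** Efficient cleavage leaves mannose as the leading explanation. Where cleavage is slow, use a C-terminal tag so that both forms are visible.
2. **Remove the N-glycans before naming a cause.** This step matters most. Run denatured control and treated lysates, each with and without PNGase F, on a single gel. Keep the digests side by side to reveal small offsets, and verify complete digestion because leftover glycans could preserve a gap.
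3. **Measure both gaps.** The gap before digestion minus the gap afterward approximates the glycan share. Any remainder indicates an additional change.
4. **Test a remainder for anchoring.** Hold microsomes on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should sediment. A retained signal anchor should increase your protein's share in the pellet after treatment.
5. **Check the alternatives.** Test solubility separately in 1% Triton X-100, because aggregates sediment too. Seek direct evidence, such as N-terminal mass spectrometry, because another modification could also slow the band.
6. **Match the wording to the evidence.** Without a digest, report slower migration that could reflect glycan or polypeptide processing. With a persistent gap, state that mannose alone cannot account for it.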